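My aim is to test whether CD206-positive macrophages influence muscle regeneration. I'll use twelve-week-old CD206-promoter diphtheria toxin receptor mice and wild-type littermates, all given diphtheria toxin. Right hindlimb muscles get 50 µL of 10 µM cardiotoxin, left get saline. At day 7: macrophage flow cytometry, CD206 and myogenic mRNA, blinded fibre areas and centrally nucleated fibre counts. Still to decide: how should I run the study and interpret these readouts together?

Mouse cells are naturally very resistant to diphtheria toxin, so killing is restricted to cells expressing the receptor transgene, here those with an active CD206 promoter. In muscle these are mainly resident and repair-phase macrophages. Toxin-treated littermates control for the toxin itself, while the saline leg shows what depletion does without cardiotoxin injury.

Could endothelial cells be killed too? Endothelial CD206 is characteristic of specialised beds such as liver and lymph node sinusoids. To explain a regeneration defect through local vessel loss, a substantial share of muscle capillaries would have to express it, and they are not a recognised major source. I'll keep the design as planned.

I'll inject the same muscle, such as tibialis anterior, in every animal and use sex-matched groups, with roughly six to eight mice each as a starting estimate. Toxin should begin before injury and be repeated about every two days, because incoming monocytes replenish the population. Flow cytometry needs fresh tissue, so I'll allocate separate muscles or a parallel cohort for histology and RNA. Each mouse counts as one replicate, and the main comparison is between genotypes in injured muscle, with the legs paired in the analysis.

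I'll first confirm depletion from CD206-positive macrophage numbers per milligram, supported by lower CD206 mRNA. Fibre area among centrally nucleated fibres will be the primary outcome, with their count showing how much new muscle has formed. Myod1, Myog and Myh3 must be read alongside the histology, since high expression at day 7 can reflect either stronger or delayed repair.

With depletion confirmed and saline legs normal, smaller or fewer regenerating fibres would indicate that these macrophages support repair. Larger regenerating fibres would indicate that they restrain it. Similar results between genotypes would mean no detectable effect at day 7 at that depth of depletion.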